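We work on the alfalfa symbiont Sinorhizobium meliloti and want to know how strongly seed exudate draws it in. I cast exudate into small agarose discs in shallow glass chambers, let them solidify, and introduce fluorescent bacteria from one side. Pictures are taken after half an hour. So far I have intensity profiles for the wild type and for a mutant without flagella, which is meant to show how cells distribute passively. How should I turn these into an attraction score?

Collect a swimming reference before scoring anything. Use wild type around buffer-only discs and, if available, a motile strain that cannot respond to exudate around exudate discs.

Your passive strain may leave a vacant ring around the disc, reaching bulk density only farther away. Incoming suspension probably fails to replace the liquid next to the gel. Crossing that liquid takes about w²/(2D), so for an illustrative width of 50 µm and D of 0.2 µm²/s, non-swimmers need nearly two hours. Swimmers need seconds. Dividing one by the other would score mere motility as attraction.

Photograph opposite sides of about four discs per condition at the same time after filling. Subtract background, average intensity in strips of 10 µm or less starting at the agarose boundary, and normalize to the far plateau. Your score is the exudate profile divided by the swimming reference profile.

The ring is known from E. coli in one chamber design, so check yours. Load the mutant with cell-sized beads around a buffer disc. A loading gap should exclude both immediately.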